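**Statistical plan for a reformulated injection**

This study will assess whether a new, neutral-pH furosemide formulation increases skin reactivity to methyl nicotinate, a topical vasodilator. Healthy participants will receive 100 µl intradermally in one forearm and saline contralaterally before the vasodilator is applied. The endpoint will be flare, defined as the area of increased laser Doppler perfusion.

A run-in will image both injections without methyl nicotinate and compare areas within participants. Conventional furosemide at 1 mg approximately doubles saline flare in healthy human forearms without itch or wheal, although agreement between laboratories is incomplete. The new formulation may or may not share this property. If it does, its flare would be miscounted as heightened reactivity. Should run-in responses differ, we will first try including challenged and unchallenged sites for both solutions and comparing the two drug–saline differences. Should they match, without itch or wheal, the paired analysis will proceed.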